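# Heart-annotated enhancers can also be active in the embryonic liver

When scoring enhancer reporters in X-gal-stained E11.5 mouse embryos, it is usual to judge intact embryos by eye and to trust curated annotations such as those in VISTA. Yet an enhancer annotated as active in heart but not liver can show blue stain in liver sections. The evidence is expert inspection and unquantified images of single embryos. This holds for certain heart-positive enhancers that are also accessible in human fetal liver. Whether it extends to other enhancers, stages or organs isn't established.

Some enhancers annotated as heart-specific are strongly accessible only in liver cell types in human fetal tissue, although the mouse reporter can be active in both organs. The liver stain can lie in sinusoidal cells that look like erythroblasts, as it does with the enhancer mm101.

One guess is that the liver's natural colour and its position directly beneath the heart hide the stain. Alternatively, the stain may be visible in whole mounts and simply go unrecorded, in which case careful rescoring could suffice. Either way, look at the liver deliberately before calling it inactive.

Expert re-review can identify missed liver activity. To confirm it, start with paraffin sections, imaged in bright field and with H&E. Sectioning works, though it isn't established that it finds activity that careful rescoring misses.

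Because xylene could dissolve the stain, start with xylene-free embedding as a precaution. Dehydrate through 80%, 95% and three changes of 100% ethanol, then wash in 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol, allowing 20 minutes per step. Cut 5 µm sections. Process a known liver-positive embryo and a stained nontransgenic embryo alongside. The method is working if the positive liver keeps its blue stain and the nontransgenic liver has none.

To find out whether your negative calls need sections, first rescore your whole mounts specifically for liver, blind to their annotations. Then section a few that still look negative, beside those controls. Fetal liver accessibility is the first thing to try for choosing which enhancers to re-examine, although its absence doesn't rule out reporter activity and its reliability as a screen isn't established. Nor is heart staining alone an established predictor of missed liver activity.

If reporter-specific liver stain turns up only in sections, section such embryos before calling the liver inactive. If sections and rescoring agree, keep scoring whole mounts with deliberate attention to the liver, and section only for doubtful patterns or cellular detail.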